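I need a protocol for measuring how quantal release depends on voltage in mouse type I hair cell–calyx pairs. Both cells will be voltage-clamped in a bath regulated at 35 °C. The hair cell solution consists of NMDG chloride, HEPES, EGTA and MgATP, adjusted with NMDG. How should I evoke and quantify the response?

Release can be sluggish in cool tissue, but this bath is near body temperature. I will, however, be passing current through a pipette beside the responding membrane, where escaping ions could imitate a signal from the cell. With a potassium internal, a failed hair cell seal produces graded fast and slow calyx currents, probably because positive commands eject K+.

That needs potassium in the pipette, and this recipe has none, even from pH adjustment. An open tip might still disturb the calyx electrically, but I'm counting discrete synaptic events, so testing the graded current for jump symmetry and matching time constants would add little.

I'll use ordinary depolarizing steps in 10 mV increments, with routine seal and series resistance monitoring, count calyx synaptic events above the baseline rate, and plot that rate against hair cell voltage.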